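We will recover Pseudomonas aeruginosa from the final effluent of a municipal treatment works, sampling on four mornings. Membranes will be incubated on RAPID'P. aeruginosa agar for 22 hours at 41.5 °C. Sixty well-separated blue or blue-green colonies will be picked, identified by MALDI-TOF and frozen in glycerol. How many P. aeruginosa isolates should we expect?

The proposal admits candidates on their familiar appearance before any independent test. When a criterion describes only some true positives, the rest are lost as a class, and testing the survivors cannot reveal them. Amyloid screens have this trouble: insisting that protein aggregates dissolve on boiling, as familiar yeast ones do, excludes the toughest amyloids.

The excluded class here is brown-tinged colonies, which on this agar make up most of the P. aeruginosa from effluent. Only about a fifth of purely blue or green colonies belong to the species, so I would expect around a dozen isolates, with most of the real ones left behind.

Please pick brown and mixed shades along with blue and green. Restreak them directly on the same medium, incubate identically, and send for identification only those that regrow in these colours. Roughly a quarter should drop out, at almost no cost in true isolates. Sixty picks should then give about 45 survivors and 40 P. aeruginosa. These estimates rest on little evidence, so adjust the number of picks after the first morning's batch.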